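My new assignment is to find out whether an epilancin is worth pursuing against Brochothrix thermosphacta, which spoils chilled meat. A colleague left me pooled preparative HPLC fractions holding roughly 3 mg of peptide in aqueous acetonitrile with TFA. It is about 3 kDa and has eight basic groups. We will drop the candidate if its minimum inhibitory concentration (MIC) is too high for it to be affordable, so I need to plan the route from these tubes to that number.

A falsely high MIC would end this project, and these fractions could give me one. Drying will remove free TFA but leave trifluoroacetate on the peptide. Even when there is too little to trouble the cells, it can substantially lower an epilancin's apparent potency. I should book four or five days to replace it with chloride.

I will add enough water for the pool to freeze properly and lyophilize it. The residue then goes into 9 mL of 2 mM HCl, about two equivalents, to be frozen in liquid nitrogen and lyophilized overnight. That acid treatment has to happen at least three times, since drying from water alone will not shift the counterion. Afterward I can make a stock in sterile water, quantify it, confirm the intact mass and prepare twofold dilutions.

The evidence concerns epilancin 15X and does not tell me how much difference to expect with Brochothrix. I will hold back a little untreated peptide and run both salts at equal molarity, in replicate, treating a one-well shift as ordinary scatter.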